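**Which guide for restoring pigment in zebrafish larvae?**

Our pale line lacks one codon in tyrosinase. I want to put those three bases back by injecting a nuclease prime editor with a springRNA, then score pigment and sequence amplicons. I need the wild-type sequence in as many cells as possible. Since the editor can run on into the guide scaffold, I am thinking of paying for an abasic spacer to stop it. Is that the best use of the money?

Spend it on a pegRNA with a short homology arm. Expect several times more exact insertions than from a springRNA. The spacer does reduce scaffold insertions, but exact ones do not detectably rise, so don't picture each prevented scaffold product becoming a repaired allele. If the arm works by pairing with the target to set the second junction, that would explain why merely stopping the copying achieves less.

Use a 13–14 nt arm and a 10–13 nt primer-binding site. For a single codon, inject the editor as mRNA, which gives about the same yield as ribonucleoprotein with fewer indels.

Run your original springRNA alongside and sequence roughly ten embryos per guide, one by one. For each, divide the reads with perfectly restored sequence by all reads. Avoid using only edited reads as the denominator: that figure can double with a spacer although you have repaired no more alleles. Score pigment too, but choose the guide on the sequence counts. I would order the 13 nt arm for your rescue.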